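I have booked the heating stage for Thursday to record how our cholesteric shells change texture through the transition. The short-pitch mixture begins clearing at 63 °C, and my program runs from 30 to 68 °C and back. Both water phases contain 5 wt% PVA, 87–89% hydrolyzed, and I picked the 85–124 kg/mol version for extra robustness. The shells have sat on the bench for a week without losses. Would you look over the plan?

The detail that matters is the descent from 68 °C with partially hydrolyzed PVA at the interfaces. Such shells are liable to break within seconds of passing from isotropic to cholesteric. Long chains offer no protection, and a week on the bench never tests that transition.

Before Thursday, prepare a fresh batch with 99+% hydrolyzed PVA of the same molar mass. Keep 5 wt% in both water phases, heating to 90–95 °C to dissolve it. Rehearse the whole program on a small portion, nearing 63 °C at 0.3 K/min, with the camera running before the descent. Compare starting and final shell counts, since the survival advice is qualitative and comes from a narrow range of mixtures. Evenly growing birefringence is encouraging, while separate bright patches signal trouble.

The new grade also changes what you will record. Expect tangential anchoring until clearing, and disordered fans after cooling. If you want to see focal conic domains develop, use your existing batch in a separate run, watch from about 61 °C, and turn back before 63 °C.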